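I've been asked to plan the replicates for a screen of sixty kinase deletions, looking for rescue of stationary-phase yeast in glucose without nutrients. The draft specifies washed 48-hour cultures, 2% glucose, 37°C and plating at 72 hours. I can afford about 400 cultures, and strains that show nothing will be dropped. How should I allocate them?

Before dividing 400 by sixty, I notice that every rejection would rest on one intense treatment. If that treatment is well past what the full effect requires, a substantial obstacle may not register. I remember that strong interferon induction can hide a kinase's ability to keep host proteins off parasite vacuoles, possibly through sheer excess of those proteins. Gentler induction uncovers it.

Glucose is my inducer, at 110 mM when killing plateaus around 10. The surplus may sidestep individual death pathways. Six replicates would then give me very precise false negatives, and I'd throw away something like the STE20 deletion.

Equal killing doesn't mean equal room for rescue, and I could be missing three logs. I'll spend 24 cultures titrating wild type, with eight doses from 0 to 110 mM in triplicate. Then I'll run every deletion and wild type in triplicate at both the lowest fully killing dose and 110 mM, making 366 more. I won't drop a strain until I've compared both.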